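A large DNA virus integrated many times into an animal genome carries its genes along with it, including any that look like the host's own. In whiteleg shrimp, a nimavirus of about 280 kb occurs in multiple near-identical copies. It carries host-like genes, including ones resembling crustacean hyperglycemic hormone and the gap junction protein innexin, with open reading frames, conserved domains and predicted introns. These viral genes appear to inflate the counts for both families. A count based on annotation and similarity alone can therefore mistake viral copies for a host gene family expansion.

The tempting mistake is to inspect the gene and conclude that it belongs to the host. Introns, an intact reading frame and conserved motifs do not reveal whether the surrounding DNA is viral. Neither does normal read depth, because real insertions assembled separately can each have ordinary depth. What matters is the unit that was repeated, which may stretch hundreds of kilobases. Neighbouring genes can also look like host genes, and some core viral proteins barely resemble their counterparts in distantly related viruses, so a quick look at the immediate flanks can miss the virus.

The likely reason for the extra gene copies is that each insertion brings another, which is then annotated as a host gene. Some may instead be uncollapsed haplotypes or redundant contigs from fewer real insertions. Either way, copies inside the virus are not evidence that the host duplicated its own gene.

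To check, align the contigs around your near-identical copies against each other and see what the shared block contains, using protein and profile searches. Copies lying among several genes of a large DNA virus, such as its DNA polymerase, capsid and envelope genes, are virus-borne. Contigs too short to show the surroundings leave the question open.

If the block is viral, the first thing to try is to reconstruct the whole unit and compare its copy number with the gene count. A workable way to estimate its copies in the assembly is to build a consensus from genomic BLASTN matches, extend it to both ends, and divide its total matched length by its own length. Counting matches above 95% identity to the consensus works for the recent shrimp insertions. The counts need not agree, since parts of a virus can be unevenly represented, so assign each gene by its location.

How often this affects other species or families isn't established. Ordinary paralog analysis is fine for copies in distinct, ordinary host sequence. By default, treat a count of near-identical copies as provisional until you know what surrounds them, and report virus-borne copies separately.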